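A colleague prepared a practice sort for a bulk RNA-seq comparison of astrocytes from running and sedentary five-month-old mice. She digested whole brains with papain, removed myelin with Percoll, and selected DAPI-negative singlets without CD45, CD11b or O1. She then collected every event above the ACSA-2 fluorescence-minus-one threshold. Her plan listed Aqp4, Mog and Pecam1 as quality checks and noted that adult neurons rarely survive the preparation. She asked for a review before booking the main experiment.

The preparation and exclusions should stay, but the collection gate needs to change. It combines ACSA-2-high astrocytes with intermediate events that add RNA from both endothelium and neurons. Her checks could reveal the first source and would miss the second. Neuronal death does not ensure that neuronal RNA is gone, as pieces without nuclei can be scored as DAPI-negative singlets.

She should reopen the practice file, gate the two staining levels separately, and use their distinct forward and side scatter profiles to settle the boundary. A qPCR pilot should then compare unsorted suspension with high-only and high-plus-intermediate collections, adding Snap25, Syt1, Tubb3 and Tie1 to her markers. Poor depletion of either contaminant calls for a tighter gate.

Both groups should then be sorted for high events alone under the same criteria. That can make both signals very low, at the possible cost of some dim astrocytes. Otherwise, unequal intermediate fractions could masquerade as an exercise response. The evidence is too limited to predict how large that bias would be, so her pilot must gauge the contamination.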